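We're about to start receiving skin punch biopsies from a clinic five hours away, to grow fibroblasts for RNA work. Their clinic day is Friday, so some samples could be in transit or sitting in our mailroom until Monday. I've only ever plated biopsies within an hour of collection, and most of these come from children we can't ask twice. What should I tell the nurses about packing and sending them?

Tell them to put the biopsy straight into culture medium and send it at room temperature. Fibroblasts usually grow well after three days like this, so Monday plating should be fine.

Supply sterile, leakproof tubes nearly full of DMEM with 10% fetal bovine serum and 1% penicillin/streptomycin, so the tissue stays submerged. They can keep these refrigerated for about a month. Sterile saline will do in an emergency, but aim for next-day plating.

The nurses should clean the skin with alcohol, let it dry, and take a 3 mm punch including dermis. It must never go into formalin, dry out or freeze. Have them label the tube with two identifiers and the collection time, seal it in a bag with absorbent material, and use a rigid insulated box without ice or dry ice. Room temperature gel packs help in extreme weather. Ask for the tracking number, and arrange an indoor weekend spot with your mailroom.

On arrival, rinse in antibiotic medium and divide the pieces between two dishes, fed from separate bottles, so one contamination can't cost you the sample. Expect outgrowth in one to two weeks, wait four to six before giving up, and freeze early passages.

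Before the first child's biopsy, send an adult volunteer or surplus surgical sample, with consent, through the same Friday route.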